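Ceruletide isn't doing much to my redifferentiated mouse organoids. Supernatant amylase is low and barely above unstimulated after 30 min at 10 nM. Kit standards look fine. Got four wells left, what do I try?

Try 100 pM ceruletide. Acinar secretion has a bell-shaped dose response, and 10 nM is past the peak in native mouse acini, though organoids may still respond to it.

1. To test dose, give one well vehicle, two wells 100 pM ceruletide, and one 3 µM carbachol, which bypasses the CCK receptor. Dilute a fresh peptide aliquot in buffer containing BSA to limit sticking.
2. Amylase may be trapped in Matrigel or closed lumens. Release the organoids with cold medium, open them by gentle pipetting, wash, and rest them for 30 minutes at 37°C. Use about 100 µL per well of HEPES buffer with glucose, 1 to 2 mM calcium and 0.1% BSA.
3. The cells may hold little enzyme. Lyse every well afterward and express release as a percentage of total amylase.

Collect a 30-minute baseline from each well before the 30-minute stimulation, so each is its own control. Spin the supernatants to remove cells, and avoid serum, which has its own amylase. If you have leftover lysate, assay it before spending these wells.

A response at 100 pM means the cells are competent. A response only to carbachol points to the peptide or low Cckar. Plenty of amylase with neither response suggests immature secretory machinery, while little total amylase means the next batch needs better differentiation. In that case, if you use dexamethasone or picropodophyllin, try limiting them to days 0 to 4, since they help start redifferentiation but can blunt the later rise in amylase.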